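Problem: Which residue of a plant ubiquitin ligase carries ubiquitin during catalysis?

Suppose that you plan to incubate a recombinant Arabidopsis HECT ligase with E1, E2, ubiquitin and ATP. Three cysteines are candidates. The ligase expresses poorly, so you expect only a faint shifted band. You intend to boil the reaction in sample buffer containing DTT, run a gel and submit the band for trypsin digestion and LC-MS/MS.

Leave out the DTT. Ubiquitin is attached to cysteine by a thioester, which thiols cleave. Because your conjugate is scarce, denature it in SDS at room temperature, and use TCEP if you need reduction. Skip iodoacetamide, whose double adduct mimics the diglycine left by trypsin.

Abundant E2 thioesters give identifiable peptides even after boiling and in-gel digestion, but that does not guarantee recovery from a faint ligase band. Check your preparation as follows.

1. Charge wild-type UbcH5c and its C85S mutant with ubiquitin as thioester and ester standards, including controls without ATP.
2. Compare boiled and unheated portions of the ligase and standards by blot, keeping the main ligase sample unheated.
3. Digest the conjugate bands and search for +114.0429 Da on cysteine, lysine, serine and threonine, including charges three and four.
4. If the standards fail, troubleshoot preparation. If only the ligase fails, see whether Arg-C Ultra and Lys-C, for three hours at pH 5 and 37 °C, recover the site.

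For both the wild-type standard and the ligase, accept a thioester when fragments place the mass on cysteine.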